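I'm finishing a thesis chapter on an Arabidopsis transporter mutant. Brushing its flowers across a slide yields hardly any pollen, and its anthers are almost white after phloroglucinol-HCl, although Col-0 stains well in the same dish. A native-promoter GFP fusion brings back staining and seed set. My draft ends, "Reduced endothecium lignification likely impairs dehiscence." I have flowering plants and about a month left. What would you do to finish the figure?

Spend the first week looking at whether those anthers open and what they hold. Your sentence depends on both, and "likely" does not cover the gap. Phloroglucinol mostly reports coniferaldehyde residues, so a white anther may have a lignified wall that splits on time, with only dead pollen behind it. Your fusion ties both traits to the transporter, but it would rescue both even if neither caused the other.

Use three or more plants per genotype, with Col-0 alongside.

Make panel A a series of toluidine blue sections across anther stages 11, 12 and 13. Look for an open septum at 12 and an open stomium at 13. Track the pollen throughout, as a full locule at 11 can be depleted later.

For panel B, Alexander-stain whole anthers. Purple grains retain cytoplasm, and shrunken green ones have aborted. Your brushed slides miss whatever stayed inside.

For panel C, give the proportion of surviving grains with three DAPI-stained nuclei and the proportion germinating in vitro.

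For panel D, image cleared anthers on the confocal at 405 nm, collecting 420–530 nm without changing settings between genotypes. A normally bright endothecium suggests different lignin composition, though only chemistry could prove that. A dim one supports less deposition.

Start the crosses now. If Col-0 pollen gives no seed on mutant pistils, there is a female problem too. If you have heterozygotes, cross them both ways with Col-0 and look for under 50% heterozygous progeny, the sign of a gametophytic effect.

Let A and B choose your ending. Pollen held in closed or late anthers supports failed dehiscence. Collapsed pollen in normally opening anthers supports abortion, with staining as a separate finding. There is too little evidence to give odds beforehand. For now, write, "Reduced staining suggests altered lignin content or composition, and the cause of low pollen release is undetermined."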